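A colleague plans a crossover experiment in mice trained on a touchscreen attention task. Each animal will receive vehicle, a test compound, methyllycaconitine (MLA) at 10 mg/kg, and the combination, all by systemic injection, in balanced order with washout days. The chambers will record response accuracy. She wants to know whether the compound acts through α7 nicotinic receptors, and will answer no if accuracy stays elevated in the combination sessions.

The crossover handles differences between animals well, but none of its sessions verifies that α7 was blocked. MLA is a strong antagonist in vitro, yet the sparse evidence available puts its occupancy in mouse brain at around a sixth at her dose. With most receptors free, even a compound acting solely through α7 could go on raising accuracy.

Because findings with MLA are mixed across laboratories, she should add sessions with a known selective α7 agonist, alone and after MLA, and compare both with vehicle. The MLA dose, injection route, delay and touchscreen schedule must match the main experiment. If that agonist improves accuracy despite MLA, the regimen cannot exclude α7 for her compound.

Since she has yet to start, she could also pick her blocker by measured brain occupancy. Subcutaneous NS-6740 at 10 mg/kg occupies nearly the whole brain α7 population and abolishes an α7 agonist's benefit in mouse object recognition. Its use in a touchscreen task would need the same reference sessions.

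I recommend proceeding with those sessions added, and recording any failure to block as unresolved until blockade is verified.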